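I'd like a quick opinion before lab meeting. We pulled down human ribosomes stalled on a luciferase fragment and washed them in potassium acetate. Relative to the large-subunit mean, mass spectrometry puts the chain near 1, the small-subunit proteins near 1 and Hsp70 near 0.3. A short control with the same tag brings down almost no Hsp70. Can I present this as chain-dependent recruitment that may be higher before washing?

Yes, you can. Leftover Hsp70 becomes misleading when a wash strips the 40S subunit, because the uncovered face of the 60S may offer the chaperone new sites. Your small-subunit proteins are as abundant as your large-subunit proteins, so the ribosomes are intact and that face is still covered. Go ahead with the ordinary analysis. Subtract the short control's occupancy from the luciferase value and present the difference as chain-dependent Hsp70 retained after purification. Add that some probably dissociated during washing, so the original level may have been higher.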